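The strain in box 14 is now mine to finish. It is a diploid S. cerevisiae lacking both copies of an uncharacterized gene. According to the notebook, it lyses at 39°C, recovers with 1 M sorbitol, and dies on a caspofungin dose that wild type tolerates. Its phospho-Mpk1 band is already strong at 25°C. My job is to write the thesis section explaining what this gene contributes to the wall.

Writing "weak wall" now could get things backwards. These cells might have built extra wall to contain the pressure from retained glycerol, which would explain every notebook entry. I'll time their lysis in Zymolyase beside the parent and measure internal glycerol in resting conditions, without stress and corrected for culture density. Then I'll remove every copy of GPD1 and GPD2 and repeat the plates and blot. If digestion is slow, glycerol is high and the deletions rescue, my section concerns glycerol control. I'll argue for defective walls only if digestion is fast, glycerol is normal and rescue fails.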